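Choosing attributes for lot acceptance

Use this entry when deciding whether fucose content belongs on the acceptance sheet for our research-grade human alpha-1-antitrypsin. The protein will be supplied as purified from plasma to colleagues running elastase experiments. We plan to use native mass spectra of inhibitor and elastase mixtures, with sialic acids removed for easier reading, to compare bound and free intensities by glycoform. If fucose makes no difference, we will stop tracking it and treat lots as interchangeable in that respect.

Never drop fucose from the sheet on digested spectra alone. In the M1V variant, the monofucosylated form gives relatively more elastase complex than the non-fucosylated form. After neuraminidase treatment they look alike, although the fucose is still there. Our colleagues receive undigested protein, so the decision must reflect that material.

1. Reserve an untreated aliquot first, because it is the reference for native binding.
2. Digest a second with neuraminidase, 1 unit per 50 μg of protein, in 100 mM sodium citrate, pH 5.5, at 37°C overnight. Incubate a third without enzyme to reveal any contribution from the conditions.
3. Transfer each into 200 mM ammonium acetate and add an identical substoichiometric amount of elastase, so that free inhibitor remains and the mixtures are comparable.
4. Assign variants separately at high resolution. M1V and M3 are only 14 Da apart, and M3 has no detectable fucose effect, so merging them could dilute the M1V difference.
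5. Select pairs separated only by one fucose (146 Da). Check assignments, since two fucoses (292 Da) nearly match a sialic acid (291 Da).
6. Divide complex intensity by free intensity for each glycoform, which allows for its abundance. Divide the monofucosylated result by the non-fucosylated result to obtain F. Above one, fucosylated protein gives relatively more complex. This does not measure a binding constant or potency.
7. Repeat independently, since a shift matters only if it exceeds scatter. If the enzyme-free aliquot shifts, the incubation contributes, so try milder conditions.
8. Approve digested-only testing for a given variant, pair and protease only when all three aliquots agree, with scatter smaller than any effect that would matter to us. Otherwise, continue measuring untreated protein.

If untreated spectra cannot be resolved, confine the findings to digested material and leave fucose on the sheet. Remove it on binding grounds only when untreated F is convincingly within our tolerance of one for every variant we supply.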